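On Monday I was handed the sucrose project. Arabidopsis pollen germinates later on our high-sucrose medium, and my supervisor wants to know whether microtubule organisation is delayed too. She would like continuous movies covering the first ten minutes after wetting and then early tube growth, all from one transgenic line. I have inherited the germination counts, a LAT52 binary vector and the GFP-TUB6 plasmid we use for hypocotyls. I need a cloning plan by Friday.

Those first ten minutes happen inside the grain, where tagged tubulin is mostly diffuse. If I moved GFP-TUB6 behind LAT52, I would probably see haze on both media and learn nothing about timing. Even pollen tubulins under their own promoters in matching mutants have this problem, and EB1 fusions won't rescue me.

I'll make LAT52::mCherry-MBD instead, tagging the MAP4 microtubule-binding domain at its N-terminus, because that labels both stages. First I must settle the domain's source, which is variously given as mammalian or Arabidopsis.

After transforming wild type, I'll keep a moderate expresser with filaments in grains and tubes and get it homozygous. Germination, growth and fertility should be unaffected, which I'll verify. Not every lab gets the same outcome, so I'll also compare both stages with β-tubulin immunostaining of wild type and reject over-bundled lines. About 15 minutes in 1.5 μM oryzalin should erase the filaments.

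For the movies, I'll start on dry grains in a humid dish, then add each medium with 0.5% agarose, since assembly normally starts within two minutes.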